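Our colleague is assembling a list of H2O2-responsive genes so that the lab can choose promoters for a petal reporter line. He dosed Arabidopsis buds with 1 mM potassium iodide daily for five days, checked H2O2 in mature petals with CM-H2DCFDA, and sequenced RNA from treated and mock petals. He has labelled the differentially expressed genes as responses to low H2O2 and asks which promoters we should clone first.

Cloning should wait, because some candidates may be responding to superoxide. Repeated iodide treatment can raise the superoxide signal in mature petals while lowering H2O2, and his single dye would miss that. The finished reporter could track the wrong species.

He should repeat the dosing with mock, iodide and 5 mM n-propyl gallate groups, the last serving as a low-superoxide control. At stage 14, he should stain sibling petals for 30 minutes in either 40 µM dihydroethidium (DHE) or 10 µM CM-H2DCFDA, washing the latter three times. DHE gain must be set on iodide petals to avoid saturation, and CM-H2DCFDA gain on mock petals. With settings locked, he can calculate background-subtracted treated-to-mock ratios at the middle of the adaxial blade.

I expect iodide to put DHE above one and CM-H2DCFDA below one. However, the evidence is image-based and varies between labs, so he needs this check. If both signals move, his list describes iodide-responsive genes under a shifted oxidant balance, and each promoter needs independent evidence of H2O2 specificity.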